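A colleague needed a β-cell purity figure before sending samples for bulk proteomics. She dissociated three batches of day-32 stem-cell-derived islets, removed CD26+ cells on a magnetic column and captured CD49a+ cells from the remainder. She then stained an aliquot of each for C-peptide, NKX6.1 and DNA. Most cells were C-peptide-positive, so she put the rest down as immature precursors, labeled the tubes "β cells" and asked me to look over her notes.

Her stain leaves the remaining cells unidentified. Somatostatin-producing δ cells can follow β cells through this sort, and neither antibody would name them. They could make up something like a sixth of her sample, with their proteins all credited to β cells. Evidence is limited and labs' results differ, so she needs her own count.

I asked her to plate spare cells sparsely, so that neighbors do not look double-positive, and to stain for C-peptide and somatostatin with DAPI. She should score several hundred cells per batch as C-peptide-only, somatostatin-only, both or neither, then divide by all nuclei. The first fraction estimates β purity, and the second estimates δ carryover. Double-positive cells are polyhormonal and are reported separately.

I also suggested qPCR for INS, GCG and SST in the CD26+, CD49a+ and flow-through fractions, since SST peaking in the CD49a+ fraction would support co-purification. If carryover is substantial, her labels should read "β-enriched with δ cells," and any key protein needs co-staining with each hormone before she assigns it to β cells.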